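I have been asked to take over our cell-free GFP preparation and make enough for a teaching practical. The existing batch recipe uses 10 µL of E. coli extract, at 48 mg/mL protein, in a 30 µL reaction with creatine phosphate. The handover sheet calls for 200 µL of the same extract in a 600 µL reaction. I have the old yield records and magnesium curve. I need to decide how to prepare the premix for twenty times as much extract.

I should scale every ingredient twentyfold and keep the existing final concentrations.

The large amount of extract did make me think about nucleoside triphosphates (NTPs). When extract protein goes well above the usual 10–20 mg/mL, the NTP optimum moves upward. A standard premix can then give much less product, and doubling or tripling the NTPs can recover much of it. But that depends on protein per unit of reaction volume. The old recipe gives 48 × 10/30 = 16 mg/mL, and the new one gives 48 × 200/600 = 16 mg/mL. Nothing has become more concentrated. Raising the NTP concentration here could inhibit a reaction that already works.

That leaves me with an ordinary scale-up.

1. I will multiply the volumes of premix, magnesium, plasmid and water by twenty, and check that they total 600 µL with the extract.
2. I will keep the magnesium concentration chosen from the old curve, because the extract lot and its carryover per microliter are unchanged.
3. I will assemble the mixture on ice, with a little extra for a 30 µL reference reaction. I will also prepare a blank without DNA.
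4. I will spread the large reaction in a shallow layer in a covered vessel. A deep column of liquid takes up oxygen poorly, and GFP needs oxygen to become fluorescent.
5. I will incubate everything at our usual temperature for the usual time.
6. I will measure blank-corrected fluorescence against purified GFP and compare the yield per milliliter at the two scales.

If the large reaction falls behind the reference, I will look first at aeration, mixing and temperature, or simply divide it into small aliquots. If both fall below the old records, I will check the reagents and plasmid. If they agree with the records, I can prepare the rest for the class.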